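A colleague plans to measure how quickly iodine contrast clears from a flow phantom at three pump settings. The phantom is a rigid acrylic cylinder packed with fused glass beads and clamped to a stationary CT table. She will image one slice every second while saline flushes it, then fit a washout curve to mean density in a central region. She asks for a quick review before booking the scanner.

Confirm first that the plane always samples the same part of the object. Her rigid, clamped cylinder ensures that it does. Motion matters in contrast-enhanced CT of ventilated pigs, where mid-lung density rises cranially and inspiration probably brings denser tissue into the slice, hiding some of the density fall. Labs differ on that finding, so pig work calls for checking adjacent slices. Here only the fluid moves, and its clearance is what she wants to measure. She should subtract the saline baseline and fit her washout curves as planned.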